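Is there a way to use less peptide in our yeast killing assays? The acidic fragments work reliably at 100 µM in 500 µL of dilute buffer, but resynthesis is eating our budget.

Yes, drop the reaction to 50 µL and you'll use a tenth as much. Keep the peptide at 100 µM, with the same cells per mL, buffer and incubation time. For a 2 kDa fragment, that means 10 µg per reaction instead of 100 µg.

Mix 25 µL of 200 µM peptide with 25 µL of double-density cells in capped, low-binding tubes or a sealed polypropylene plate, since evaporation and adsorption matter more at this scale. Check the working stock's pH, as acidic peptides and residual TFA can overwhelm dilute buffer. Resuspend the yeast before taking 10 to 20 µL for dilution and plating.

Compare both volumes side by side first, with untreated controls and a partly lethal dose, because complete killing can hide a loss of potency. If they disagree, try 100 µL. Including 25 and 50 µM will also show whether you can lower the routine dose.

When you reorder, price one larger batch supplied as small dry aliquots, which is usually cheaper than repeated syntheses.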